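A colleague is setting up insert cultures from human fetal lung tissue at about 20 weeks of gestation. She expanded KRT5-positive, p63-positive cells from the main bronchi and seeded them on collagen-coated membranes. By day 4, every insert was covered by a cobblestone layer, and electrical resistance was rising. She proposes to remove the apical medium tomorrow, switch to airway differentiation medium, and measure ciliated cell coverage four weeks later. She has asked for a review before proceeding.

Her schedule is sound. Lifting at confluence is a concern when primary fetal alveolar cells are grown in small-molecule medium to obtain type II cells. In those cultures, HTII-280-positive cells accumulate after the sheet closes and do so better under liquid, so the inserts need 7–14 days submerged before exposure to air.

Her cells, however, are basal cells from the bronchi, and her endpoint is ciliation. She has no type II population to build. A closed basal layer is the normal starting point for airway differentiation, and prolonged submersion suppresses the formation of ciliated cells. She should proceed as follows.

1. Inspect each membrane tomorrow, including its edges, and confirm that there are no gaps.
2. Record electrical resistance. Subtract the reading of a coated, cell-free insert and multiply by the membrane area to obtain ohm·cm².
3. Aspirate the apical medium without touching the cells, and replace the basal medium with airway differentiation medium. Record this as day 0 of air exposure.
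4. Feed from below every two to three days. Remove any liquid that seeps through at first, and flag inserts that continue to flood.
5. Once mucus appears, rinse the surface gently with warm buffered saline about weekly. Look for beating cilia from the second or third week.
6. After four weeks in air, fix the inserts and stain for acetylated alpha-tubulin, ZO-1, and nuclei.
7. Image the apical surface at positions chosen in advance. Calculate coverage as 100 × cilia-positive area / total epithelial area, and average the fields within each insert. Report the inserts as technical replicates of this donor.

Nothing here calls for extra time under medium, so she can lift the cultures tomorrow as proposed.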